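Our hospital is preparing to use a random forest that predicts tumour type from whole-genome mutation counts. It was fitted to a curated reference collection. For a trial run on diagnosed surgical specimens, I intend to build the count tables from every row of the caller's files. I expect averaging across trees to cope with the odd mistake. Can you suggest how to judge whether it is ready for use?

Averaging will not protect you. Random forests lose accuracy on unfiltered calls, as neural networks do. Nor should you picture only occasional, unrelated mistakes, since one recurring artefact can cause most of a collapse. Removing it alone restores about four-fifths of the lost accuracy for one attention network on one pipeline. The share for your forest needs measuring.

Prepare three count tables from the same specimens. The first uses every row, and the second uses only calls passing all filters. For the third, find the substitution and context most in excess of the reference collection, and omit just its failed calls, leaving the remaining failures in place. Run the same forest on each without refitting.

If the third table brings accuracy most of the way from the first to the second, you have a dominant class, and your pipeline should always reject those calls. Otherwise, repeat with other classes before accepting that the noise is diffuse. Should the second table also score badly, investigate mutation burden, cohort differences and artefacts escaping the filters. Judge readiness on the fully filtered table, and build future inputs that way.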